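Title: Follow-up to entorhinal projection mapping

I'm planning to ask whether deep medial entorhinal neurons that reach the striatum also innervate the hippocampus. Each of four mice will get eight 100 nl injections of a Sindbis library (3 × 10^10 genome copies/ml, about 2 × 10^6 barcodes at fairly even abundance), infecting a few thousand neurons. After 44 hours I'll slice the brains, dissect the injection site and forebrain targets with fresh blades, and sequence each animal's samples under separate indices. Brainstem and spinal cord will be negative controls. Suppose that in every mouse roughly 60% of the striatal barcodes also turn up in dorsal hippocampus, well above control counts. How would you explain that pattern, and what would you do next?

A barcode found in both targets means either that one neuron reaches both or that two neurons received the same sequence. With roughly 3,000 infected neurons and 2 × 10⁶ evenly represented barcodes, the chance that a given barcode also occurs in another neuron is about 0.15%. Even ten times that rate would be trivial beside 60%. Fresh blades, separate indices and low control counts also argue against carryover, and the pattern repeats in four animals.

The explanation is therefore axon collaterals: roughly 60% of the sampled striatum-projecting neurons also send a branch to dorsal hippocampus. The true proportion may be somewhat higher, since fine branches can escape detection.

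Next, I would inject a retrograde Cre virus into the striatum and a Cre-dependent axonal and synaptophysin reporter into deep medial entorhinal cortex. That would show which hippocampal fields and layers receive the branches. I would then express channelrhodopsin by the same route and record at those sites to identify the cells they excite.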